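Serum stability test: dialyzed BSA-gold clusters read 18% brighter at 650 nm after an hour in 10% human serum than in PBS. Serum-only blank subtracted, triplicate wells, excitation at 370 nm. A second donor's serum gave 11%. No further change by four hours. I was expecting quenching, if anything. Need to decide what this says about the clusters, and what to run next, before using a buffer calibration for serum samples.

Your clusters look optically stable for four hours, but a buffer calibration could overestimate their concentration by roughly 11 to 18%. Modest brightening is plausible because serum components can bind and stiffen the BSA shell, reducing nonradiative decay. Fatty acids are one candidate, unconfirmed in serum: they vary between donors, and palmitic acid can brighten finished clusters made with defatted BSA. Brightening doesn't prove that the shell is intact or the size unchanged.

I'd run one plate with four comparisons:

- Compare PBS, 10% serum, PBS with 4 mg/mL fatty-acid-free human albumin, and equally diluted serum ultrafiltrate. Brightening with albumin suggests a general protein effect, while brightening with filtrate points to unbound small molecules.
- Add six palmitic acid molecules per BSA to clusters in PBS, against an ethanol-matched control. Brightening would make fatty acids a likely contributor.
- Read from time zero in both ordinary and low-binding wells. If PBS falls while serum holds steady, serum is preventing adsorption, and your standards need carrier protein.
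- Measure and match the pH, since serum turns alkaline as it loses carbon dioxide. If the gap closes, use stronger buffering.

For real samples, calibrate in pooled 10% serum with a fixed one-hour incubation, then check spike recovery at three concentrations in about six donors. Two donors can't establish the spread. If recovery falls outside your tolerance, say 90 to 110%, dilute further or use standard addition. Keep the buffer calibration only if its slope matches.

Also check absorbance at 370 nm, because blank subtraction doesn't correct for serum absorbing the excitation light, which could explain some of the donor difference.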